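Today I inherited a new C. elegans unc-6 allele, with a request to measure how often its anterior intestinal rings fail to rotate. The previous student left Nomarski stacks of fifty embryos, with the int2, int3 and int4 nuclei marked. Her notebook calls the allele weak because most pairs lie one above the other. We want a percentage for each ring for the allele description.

I cannot call this allele weak from those marks. A nucleus can sit high or low in a cell that never left its side, so even near-total failure could give these pictures. There is no established per-ring error rate with which to correct her counts. I need new images.

I will cross in an intestinal membrane marker and a general membrane marker of another colour, then take confocal stacks at about 395–440 minutes, confirming that window in wild type. In transverse slices, my reference line will run from the ventral neurons to the hypodermis between the dorsal muscles.

The deciding question is where the two cells meet. If both contacts stay near that line, the ring is unrotated. If both travel the same way around, giving a dorsal and a ventral cell, it is rotated. One wandering edge does not count.

Because int2 can turn backwards in netrin mutants, I will film from before rotation at eight-minute intervals. I will list int2 intercalation failures separately and check that an established unc-6 mutant shows almost no int3 or int4 rotation.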